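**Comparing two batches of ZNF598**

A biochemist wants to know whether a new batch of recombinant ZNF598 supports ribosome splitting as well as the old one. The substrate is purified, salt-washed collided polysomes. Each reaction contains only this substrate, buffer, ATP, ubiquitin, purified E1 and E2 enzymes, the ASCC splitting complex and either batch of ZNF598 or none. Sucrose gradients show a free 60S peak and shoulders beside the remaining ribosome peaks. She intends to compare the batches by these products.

Counting splitting products is appropriate here. The shoulders are halfmers, mRNAs bearing an extra 40S subunit. They mislead in anisomycin-treated cells, where they also form without ZNF598, possibly from stalled initiation complexes, although that origin is unproven. Cellular assays therefore follow the shift from polysomes into 60S and 80S.

This reaction, however, contains only purified components. It has no anisomycin response and no initiation machinery to load fresh 40S subunits, so new halfmers can be read as products of splitting.

Proceed in the ordinary way. Use equal amounts of each batch and stop the reactions while product is still accumulating steadily. Integrate free 60S and halfmers as fractions of total ribosomal absorbance, keeping the boundaries the same throughout. Subtract the values from the reaction without ZNF598 to remove starting material and spontaneous dissociation. For each product, relative activity is 100 × (new batch − blank)/(old batch − blank). Repeat with independently assembled reactions, and confirm that ZNF598 is limiting, since excess enzyme could conceal a weaker batch.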